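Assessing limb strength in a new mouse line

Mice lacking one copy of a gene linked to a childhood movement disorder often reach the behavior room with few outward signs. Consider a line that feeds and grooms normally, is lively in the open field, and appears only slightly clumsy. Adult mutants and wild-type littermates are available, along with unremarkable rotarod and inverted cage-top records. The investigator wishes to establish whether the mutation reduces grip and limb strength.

The customary approach compares latency to fall from the cage top, but a grid supplies many holds and never obliges an animal to move. While healthy mice clamber about, impaired mice may last just as long by remaining still with hind paws hooked and tails curled around the bars. Even a well-powered null result is thus compatible with a large deficit. Neither liveliness on the floor nor good rotarod performance excludes impairment.

1. Film the cage-top test with feet and tail in view. Score latency, time in motion, hooking and tail wrapping.
2. Compare genotypes in the first animals. Move to the rod if mutants hold on differently or most mice reach the cutoff. If no pilot is possible, schedule both tests. The rod may be unnecessary if mutants already fall early.
3. Secure a metal rod, 3 mm across and about 90 cm long, between two posts roughly 60 cm above padding. It must be too thin to walk on.
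4. Let the mouse take hold, release it, and time it for up to 60 seconds. Give three trials.
5. Note whether it brings its hind paws up, travels and reaches a post. Healthy mice usually inch along upside down, whereas impaired mice dangle from their forelimbs. Score reaching a post as success, or fast escapes will resemble early falls.
6. Analyze the trials separately, since controls may improve while mutants do not. Use Welch's test for unequal variances, or treat successes as censored when they are frequent.
7. Confirm that most controls succeed after practice and that the times agree with the films. Cross-check against foot slips on a beam.

Support for this procedure comes from one line, in which compensation was described only qualitatively. The rod also requires coordination and trunk control, so it does not isolate muscle force. With cage-top times alone, report that latency did not differ, that compensation or the cutoff could mask weakness, and that strength is unresolved.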